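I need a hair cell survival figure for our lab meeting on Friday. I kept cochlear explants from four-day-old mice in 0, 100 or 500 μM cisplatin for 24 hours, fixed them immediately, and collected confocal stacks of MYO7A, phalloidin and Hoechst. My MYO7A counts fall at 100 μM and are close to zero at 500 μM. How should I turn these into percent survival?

Recount before you calculate anything. A day at 500 μM can leave hair cells intact with barely detectable MYO7A, probably because cisplatin blocks protein synthesis, so your near-zero count could conceal nearly complete preservation.

Count every phalloidin-labeled bundle or cuticular plate that has an intact hair cell nucleus beneath it, however dim its MYO7A. Divide cells per 100 μm by the matching control value and multiply by 100. To confirm, give parallel explants 24 drug-free hours. Staining should return almost fully while structural counts hold steady, although that does not establish lasting survival.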